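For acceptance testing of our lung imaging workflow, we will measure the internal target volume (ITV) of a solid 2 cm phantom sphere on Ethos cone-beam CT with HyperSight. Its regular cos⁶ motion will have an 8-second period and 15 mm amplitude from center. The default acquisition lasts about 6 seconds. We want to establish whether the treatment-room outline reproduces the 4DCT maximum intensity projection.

We will use a scan of about 60 seconds, which closely recovers the 4DCT volume for regular motion of this size. On the default scan, such large, exhale-weighted motion collapses the contourable envelope to little more than the sphere, and about two-thirds of the ITV can disappear. Any fast scan will therefore be checked against the slow scan or 4DCT, after registration on the phantom body, and will never by itself justify a smaller ITV. We will base acceptance on the slow scan and keep the ITV defined on 4DCT.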